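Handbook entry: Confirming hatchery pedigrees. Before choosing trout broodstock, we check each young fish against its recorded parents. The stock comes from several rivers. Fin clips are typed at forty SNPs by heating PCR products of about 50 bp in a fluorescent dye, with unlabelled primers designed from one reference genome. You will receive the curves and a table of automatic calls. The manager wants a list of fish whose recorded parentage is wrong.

Validate the markers before excluding any parent, because a miscalled heterozygote can make true relatives appear to be opposite homozygotes.

1. Overlay normalised and derivative curves from about two dozen fish spanning the rivers. Each marker should give just one heterozygote shape.
2. Flag additional shapes, especially those approaching a homozygote. A variant beneath a primer, even at its 5' end, can delay one allele so that the perfectly matched allele dominates.
3. Rerun flagged fish to exclude loading errors, and withhold calls that stay odd.
4. Sequence about 500 bp around the SNP from an odd heterozygote, a normal heterozygote and a homozygote. Use outside primers, since the short product carries your primers' sequence. Evidence for the 5' effect is limited, so check whether variants accompany the odd curves.
5. Replace assays with variable primer sites, because the error can recur throughout a family.
6. Replicate retained assays and sequence members of every curve group. Include apparent homozygotes behind exclusions, since complete dropout looks normal.
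7. Compile the exclusions from validated markers only, and recheck whenever another river contributes stock.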